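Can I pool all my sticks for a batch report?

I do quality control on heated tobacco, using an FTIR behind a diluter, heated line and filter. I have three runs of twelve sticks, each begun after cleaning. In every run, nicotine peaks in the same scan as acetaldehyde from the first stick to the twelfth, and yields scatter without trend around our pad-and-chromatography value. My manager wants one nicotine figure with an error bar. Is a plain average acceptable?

Yes, use all twelve sticks from each run.

The case where you could not is when condensate gathering in the line and filter starts taking up nicotine. Its peak then falls progressively behind the volatile gases, and the apparent yield sinks. In that situation you would keep only the first few sticks after cleaning, because the later ones would pull the average down.

Your description already rules that out over the length of your runs. Nicotine still arrives with acetaldehyde at stick twelve, and recovery holds against an independent method. Heating the line would not have settled the matter by itself, but stable timing and recovery do. Cutting back to three or four sticks would simply waste valid measurements.

Work out the mean for each run, then report the average of those three means with their standard deviation. Say that the error bar describes variation between runs, and give the puffing regime and number of sticks. If your manager also cares about consistency from stick to stick, list the within-run standard deviation separately.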